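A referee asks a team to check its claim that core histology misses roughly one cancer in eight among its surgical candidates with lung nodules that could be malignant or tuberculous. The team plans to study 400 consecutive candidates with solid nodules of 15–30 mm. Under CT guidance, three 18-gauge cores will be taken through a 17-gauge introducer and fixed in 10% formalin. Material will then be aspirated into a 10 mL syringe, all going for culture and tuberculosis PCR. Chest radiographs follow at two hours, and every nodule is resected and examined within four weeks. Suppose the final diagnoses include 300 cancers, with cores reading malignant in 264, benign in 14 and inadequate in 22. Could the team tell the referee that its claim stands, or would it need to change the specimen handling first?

The cores failed to identify 36 of 300 cancers, which is 12%, or about one in eight, with a 95% confidence interval of roughly 9% to 16%. The question is whether anything in the design makes that figure misleading.

The usual weakness in biopsy studies is that negative results go unverified. Here every nodule is resected, so missed cancers are counted whatever the cores showed. Four weeks is too short for newly arising cancers to be a plausible explanation, and consecutive enrolment limits selection within the surgical population to which the claim refers.

Counting inadequate cores matters more. Excluding them would give 14 misses among 278 cancers, or about 5%. However, a biopsy that yields no diagnosis has still failed to detect the cancer, so including them is appropriate for a claim about missed cancers.

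The specimen handling deserves the closest look, because the whole aspirate goes to microbiology. It might contain malignant cells in some of the 36 cases, and cytology might recover those diagnoses. That would undermine a claim that the entire needle procedure cannot detect these cancers. The stated claim, however, concerns core histology, and a positive aspirate would leave a negative core just as negative. Nor does microbiology deprive the histologist of tissue, since all three cores are taken first and fixed in formalin. Sending the aspirate unfixed for culture and PCR serves the real possibility of tuberculosis. The comparison on which the claim depends, core against resected nodule, is already made in every patient.

On these results, the team can tell the referee with good confidence that its claim stands, with no change to specimen handling. Core histology missed 12% of cancers in these surgical candidates, comprising 14 benign readings and 22 inadequate samples.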